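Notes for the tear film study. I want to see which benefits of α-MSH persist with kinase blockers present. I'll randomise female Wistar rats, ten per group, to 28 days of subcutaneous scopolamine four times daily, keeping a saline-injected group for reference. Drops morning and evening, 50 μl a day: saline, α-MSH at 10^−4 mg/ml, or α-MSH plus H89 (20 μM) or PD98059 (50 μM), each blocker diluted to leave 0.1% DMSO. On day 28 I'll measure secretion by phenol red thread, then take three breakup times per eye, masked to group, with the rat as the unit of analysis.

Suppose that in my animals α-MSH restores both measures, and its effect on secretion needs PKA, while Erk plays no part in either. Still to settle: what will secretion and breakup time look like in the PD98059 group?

PD98059 prevents MEK from activating Erk. If Erk contributes to neither benefit, blocking it removes nothing that α-MSH needs, and the PKA-dependent route to secretion remains available because PD98059 does not appreciably inhibit PKA.

The solvent deserves consideration, since only the blocker groups receive DMSO. To mimic blockade, it would have to injure the ocular surface or oppose the peptide enough to cancel a substantial part of the recovery. At 0.1%, however, the daily 50 μl contains just 0.05 μl of DMSO. Cultured cells generally tolerate that concentration continuously, whereas these eyes receive two brief exposures that drain away within minutes. Cumulative damage over 28 days is therefore unlikely. An α-MSH plus DMSO group would document this, but its absence does not change the prediction.

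Both secretion and breakup time should be restored in the PD98059 group to about the level seen with α-MSH alone. Thread wetting and breakup time should be longer than in scopolamine rats given saline drops, and close to the saline-injected reference. The H89 group should lose the gain in secretion, although its breakup time is not settled by the stated assumptions.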